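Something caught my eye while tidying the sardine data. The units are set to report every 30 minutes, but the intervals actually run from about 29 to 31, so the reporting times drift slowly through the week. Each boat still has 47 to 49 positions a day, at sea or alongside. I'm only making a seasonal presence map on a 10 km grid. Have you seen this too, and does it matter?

That's normal for vessel tracking units, and it won't matter for your map. Small delays in getting a fix or transmitting it commonly shift the reporting times, and 47 to 49 positions a day is just what you'd expect from complete 30-minute coverage.

A minute either way is only about 300 m at 10 knots, which is negligible on a 10 km grid, so there's no need to resample or correct anything.

Do drop the positions in harbour, since the units keep reporting alongside and the ports would otherwise be your busiest cells. Then count the remaining positions per cell, or distinct vessel-days if you want to limit the influence of boats lingering in one place.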